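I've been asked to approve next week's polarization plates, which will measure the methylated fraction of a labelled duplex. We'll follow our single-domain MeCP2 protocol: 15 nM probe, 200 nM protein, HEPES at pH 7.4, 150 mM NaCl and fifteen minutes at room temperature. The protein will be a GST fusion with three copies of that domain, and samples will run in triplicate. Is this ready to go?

The number of binding units per molecule is changing while the recipe stays put. Extra units can tighten unwanted binding along with the wanted kind, because each adds some attraction to anything of opposite charge. Conditions that left the wrong partner free before may no longer do so.

For us, the wrong partner is unmethylated duplex. If the triple protein holds its backbone, every well will give a handsome signal, and I could mistake weakly methylated samples for heavily methylated ones. Triplicates would merely agree on the error.

I don't know that MeCP2 does this. I do know that three tandem MBD1 domains on GST can have essentially no methylation preference at 150 mM NaCl, probably for this reason. That reader tells fully methylated from hemimethylated DNA at 400 mM and 1.5 µM protein, both far above our recipe. Reports from other labs are mixed, so I need our own curves.

I'll hold the samples for one pilot plate, with both probes at 150, 250, 300, 400 and 500 mM NaCl and protein up to several micromolar. I want well-separated dissociation constants, with the methylated probe still nearing saturation. I'll set protein near the square root of their product, and approve the run once 0–100% mixtures give a straight line.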